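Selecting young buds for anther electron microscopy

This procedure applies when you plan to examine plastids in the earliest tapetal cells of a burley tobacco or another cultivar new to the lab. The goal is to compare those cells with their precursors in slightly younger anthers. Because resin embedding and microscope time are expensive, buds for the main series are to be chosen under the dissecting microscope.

The customary shortcut treats carpel closure as the start of the tapetum, but it can miss the earliest cells. Xanthi kept at 23 °C with 9-hour days has an inner tapetum before closure. How far this extends to other cultivars or regimes remains unknown.

1. Gather about ten buds across several plants, with pistils of approximately 0.5–1.5 mm. Include several that are almost closed, because an overlap is most likely to show there.

2. Cast the surface of each, then section it for light microscopy. Outward joining might come before anatomical fusion, a tentative point that the two views let you test.

3. Log carpel fusion, inner tapetum and outer tapetum individually. A single stage number would conceal a −6 pistil accompanying −5 anthers.

4. Note the cultivar, temperature and day length, since the outcome may not carry over to other material.

5. Choose the selection method. Where tapetum is seen only with fusion, select by carpels. Where any unfused bud has an inner tapetum, stage every block from a semithin anther section before cutting it for electron microscopy.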